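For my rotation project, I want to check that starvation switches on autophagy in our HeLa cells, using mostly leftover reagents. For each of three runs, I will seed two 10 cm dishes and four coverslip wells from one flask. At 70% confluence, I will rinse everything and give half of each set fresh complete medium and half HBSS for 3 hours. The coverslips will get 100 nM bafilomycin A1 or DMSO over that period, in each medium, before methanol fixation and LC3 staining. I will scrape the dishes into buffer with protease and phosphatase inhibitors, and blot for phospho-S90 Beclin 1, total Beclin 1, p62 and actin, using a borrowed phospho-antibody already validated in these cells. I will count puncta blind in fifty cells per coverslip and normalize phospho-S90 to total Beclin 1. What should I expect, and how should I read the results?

Three hours in HBSS should be enough to induce autophagy in HeLa cells, and we have a sound way of seeing it. More LC3 puncta alone could mean either faster formation or blocked disposal, but bafilomycin in both media separates those possibilities. Rapid turnover might leave starved DMSO cells looking unimpressive, and the same comparison covers that. Rinsing everything and refeeding the controls removes spent medium as an explanation, methanol suits LC3 staining, and blind counting limits our bias.

On the blot, we would expect phospho-S90 to rise relative to total Beclin 1 and p62 to fall somewhat. The validated antibody and phosphatase inhibitors give us little reason to fear losing the phospho-signal. We are less sure of the size of either change, since phosphorylation may peak earlier and new p62 synthesis can offset degradation. The dishes receive no bafilomycin, so they provide supporting evidence, and a flat blot would not overturn clear flux on the coverslips.

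Reading those bands does require that we can tell them apart. Beclin 1 and p62 both run near 60 kDa, so reprobing one membrane risks leftover signal from one antibody being read as another. Residual p62, falling with starvation, could even inflate the phospho-to-total ratio. A 10 cm dish gives ample lysate to avoid this.

We should go ahead with the design as it stands, simply loading replicate lanes so that phospho-S90, total Beclin 1 and p62 each get their own strip, with actin for each. For every run, we will subtract mean puncta per cell in DMSO from the mean in bafilomycin, separately for each medium, treating the three runs as our replicates. If that difference is consistently larger in HBSS, starvation has increased autophagic flux. If puncta rise in HBSS but bafilomycin adds nothing, we cannot claim induction, whatever Beclin 1 does.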